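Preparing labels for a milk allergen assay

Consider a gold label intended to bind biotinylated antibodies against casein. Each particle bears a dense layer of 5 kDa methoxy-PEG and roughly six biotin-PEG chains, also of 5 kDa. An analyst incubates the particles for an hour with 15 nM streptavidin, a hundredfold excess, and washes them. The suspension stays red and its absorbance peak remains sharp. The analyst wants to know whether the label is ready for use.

Colour shows stability, but most of these particles may carry no protein. A rare end group is largely hidden by neighbouring chains of its own length, so streptavidin association can fall from 10⁷ to around 10²–10³ M⁻¹s⁻¹. An hour at nanomolar concentration then fills few sites, whatever the excess.

Rebuild the coating with 3 kDa methoxy-PEG so that the biotins protrude. Because the slowdown is an estimate from limited evidence, test function directly. Load at tenfold concentration steps, wash, equalise particle concentrations, and look for a plateau in capture rate on biotinylated glass, staying well below the transport limit.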